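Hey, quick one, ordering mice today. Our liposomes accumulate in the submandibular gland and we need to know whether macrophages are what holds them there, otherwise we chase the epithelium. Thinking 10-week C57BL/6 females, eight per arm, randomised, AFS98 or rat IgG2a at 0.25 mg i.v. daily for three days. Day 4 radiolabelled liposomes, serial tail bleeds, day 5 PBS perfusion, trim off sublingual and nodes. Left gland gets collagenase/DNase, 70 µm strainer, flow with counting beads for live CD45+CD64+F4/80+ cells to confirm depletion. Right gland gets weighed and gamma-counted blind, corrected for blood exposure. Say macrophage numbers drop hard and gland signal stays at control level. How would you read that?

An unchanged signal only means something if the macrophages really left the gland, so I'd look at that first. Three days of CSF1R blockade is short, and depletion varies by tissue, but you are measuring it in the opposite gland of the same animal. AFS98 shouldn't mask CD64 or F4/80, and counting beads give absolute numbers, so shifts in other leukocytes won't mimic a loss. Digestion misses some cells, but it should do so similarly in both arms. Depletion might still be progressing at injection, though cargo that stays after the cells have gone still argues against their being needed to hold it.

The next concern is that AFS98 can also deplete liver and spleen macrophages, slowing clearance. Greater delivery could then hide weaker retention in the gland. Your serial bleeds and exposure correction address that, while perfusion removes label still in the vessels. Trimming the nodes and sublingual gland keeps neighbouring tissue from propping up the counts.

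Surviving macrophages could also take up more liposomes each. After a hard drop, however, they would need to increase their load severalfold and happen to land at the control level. That arithmetic assumes the load was shared evenly to begin with. Could the survivors be the cells that held most of it all along? Most adult submandibular macrophages are CD11c+CD206− cells beside the epithelium, but a CD206+ minority sits near vessels, where liposomes first enter the tissue. Your gate lumps them together, so losing the majority alone would look like excellent depletion. Cells in different niches need not respond equally to three days of blockade, and if the perivascular ones persisted, the signal could stay at control level with no extra uptake at all. Their response to AFS98 varies between labs, from relative sparing to marked loss, so you need to measure it at your dose.

I'd order the mice, but add CD11c and CD206 to the flow panel and use the beads to count each subset per gland in both arms. A fall in total macrophages with unchanged signal would not clear them. If the CD206+ cells survive, they remain a leading candidate for holding your liposomes. I'd move on to the epithelium only if both subsets fall hard and the exposure-corrected signal still holds.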